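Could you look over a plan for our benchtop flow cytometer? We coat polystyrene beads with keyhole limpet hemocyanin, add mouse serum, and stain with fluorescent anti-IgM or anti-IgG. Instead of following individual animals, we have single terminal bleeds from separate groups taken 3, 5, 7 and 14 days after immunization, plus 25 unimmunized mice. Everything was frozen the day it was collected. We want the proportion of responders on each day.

Settle the serum preparation before counting responders. Your cytometer depends on secondary antibody binding just as a dedicated bead reader does. Active complement can hinder that binding, leaving signals about two to ten times too low. Day 14 may look convincing while early responders are scored negative.

1. Take a few sera from every group, including the unimmunized one. Hold half of each at 56°C for 30 minutes, once, before diluting.
2. Stain both halves in one session, in twofold steps from 1:20 to 1:160, for each isotype.
3. Compare median fluorescence. Suspect suppression if heating boosts immunized sera proportionally more than controls, or if untreated signal climbs with dilution. Dilution alone may uncover abundant IgG yet miss weak IgM.
4. Calculate the mean plus three standard deviations of your 25 controls for each isotype, treatment and dilution. Borrowing an unheated threshold risks false responders.
5. Apply the best-separating condition to all groups, starting with heated serum at 1:20. Confirm that antigen-free beads remain near background.

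Laboratories differ on the benefit, so keep heating only if your own comparison supports it.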